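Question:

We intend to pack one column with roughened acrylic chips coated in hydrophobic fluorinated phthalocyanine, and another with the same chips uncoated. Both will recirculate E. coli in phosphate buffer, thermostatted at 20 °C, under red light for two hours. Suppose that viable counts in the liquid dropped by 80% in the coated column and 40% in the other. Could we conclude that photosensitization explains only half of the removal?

Best answer: Most people would first worry about the lamp cooking the bacteria, but your thermostat takes care of that.

I would look at the assumption that a large background in one material carries over to another. A control can have an effect that is absent from the test, and taking it away then erases part of the real result. This happens when proteins are tested for bursting red blood cells: buffer alone bursts some, whereas protein can shield them, probably by coating surfaces, so the blank overstates the background.

Your uncoated chips are the unshielded blank. Their 40% loss probably reflects adhesion to rough acrylic, which cells in the other column never touch. Calling the result half could deny the sensitizer much of its credit.

So no, that conclusion wouldn't follow. This coating can reduce the bare polymer's loss to almost nothing, hydrophobic though it is. Run each packing both lit and dark, at least three times, with matched aeration. If the uncoated runs agree and the coated dark loss is negligible, attribute essentially the full 80%, about 0.7 log, to photosensitization. If the coated dark loss is substantial, recover and plate the attached cells and compare total survivors.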